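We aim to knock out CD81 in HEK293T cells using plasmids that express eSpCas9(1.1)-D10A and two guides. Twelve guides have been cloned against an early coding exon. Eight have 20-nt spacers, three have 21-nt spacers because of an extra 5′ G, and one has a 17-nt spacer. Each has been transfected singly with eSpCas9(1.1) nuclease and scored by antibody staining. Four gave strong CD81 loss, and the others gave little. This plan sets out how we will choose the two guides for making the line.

All twelve guides remain eligible, and selection will rest on knockout by pairs with eSpCas9(1.1)-D10A. Neither nuclease activity nor spacer length will be grounds for exclusion. A guide that cuts poorly with this nuclease, even a lengthened or shortened one, can work well in a nickase pair, so combining only the four strong guides could miss the best choice.

1. We will list every opposite-strand pair with outward-facing PAMs and a spacing of up to roughly 100 bp. Each guide will get several partners where possible, including a strong one.
2. Every pair will be transfected with the nickase in three independent replicates. Controls will be a non-targeting guide and each guide alone with nickase, with total DNA held constant. Single nicks should cause little knockout and will not be used for ranking.
3. We will measure the transfected fraction around day 3 and the CD81-negative fraction around day 10.
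4. Each well will be scored as (CD81-negative fraction − non-targeting background) / transfected fraction.
5. Pairs will be ranked by mean score, with differences within replicate variation treated as ties. A guide will be dropped only if all its pairs are clearly outperformed.
6. We will repeat the leaders and sequence amplicons covering both nicks. We expect mostly deletions, which may span close nicks or cluster at one of two distant nicks. The best reproducible pair will be chosen, with predicted off-targets breaking ties.

If every pair is weak, we will compare ordinary D10A or Sniper-Cas9-D10A before redesigning spacers. Sniper is less specific but more tolerant of truncation.

The plan does not assume that every weak guide will be rescued. Support comes from plasmid transfections at a few targets, and two inactive guides may stay inactive together. Any guide whose extra G mismatches the genome is a further unknown, which its own pair scores will settle.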